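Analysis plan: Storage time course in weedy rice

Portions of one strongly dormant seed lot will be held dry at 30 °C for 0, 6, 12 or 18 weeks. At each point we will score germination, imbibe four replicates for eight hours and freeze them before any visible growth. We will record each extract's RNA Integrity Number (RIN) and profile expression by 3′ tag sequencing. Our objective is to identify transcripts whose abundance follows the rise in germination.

A routine analysis that discarded extracts below RIN 7 could lose the late time points, which hold the most germinable seeds. One that regressed out RIN could flatten the trends we seek. Months of warm afterripening can lower RIN despite full germination, and brief imbibition does not reliably reverse this. We will therefore regard RIN as an outcome of storage that is confounded with dormancy loss.

**Expected quality.** We provisionally place the final time point two units below week 0, at roughly 6 to 7 if we start at 8 to 9. This is a thinly supported estimate, and we will not assume a linear decline. A pilot extraction at each duration will establish our own values.

**Inclusion.** Before submission, we will agree with the provider that samples around 6 are eligible. All time points will receive the same library preparation, confirmed to tolerate that quality.

**Extraction.** Every batch will contain all durations. Where replicates agree, week 0 remains intact and stored seeds germinate as expected, lower scores will be attributed to treatment and the extracts retained. We will troubleshoot if week 0 deteriorates, replicates vary erratically or scores lie well beneath 6.

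**Additional condition.** Seeds from weeks 0 and 18 will also be imbibed for a week at a temperature too low for germination. This should supply low-RIN material in another physiological state. The primary model will not include RIN as a covariate.

**Diagnostics.** We will examine expressed-gene totals, the most abundant transcripts and clustering. Stable totals and top transcripts, with only one week 18 group departing strongly from its controls, would weigh against degradation as the driver. If both depart alike, we will report the cause as unresolved. Neither outcome excludes bias in particular transcripts.

**Interpretation.** Rising respiratory or fermentation transcripts will be described as compatible with either storage recovery or dormancy release.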